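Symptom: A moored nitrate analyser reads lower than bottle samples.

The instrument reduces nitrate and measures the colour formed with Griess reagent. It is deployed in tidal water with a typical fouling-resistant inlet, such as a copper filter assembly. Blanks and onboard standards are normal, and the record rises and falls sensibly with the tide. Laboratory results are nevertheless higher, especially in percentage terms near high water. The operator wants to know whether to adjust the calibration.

Suspect the inlet before changing the calibration. Leached copper can remove roughly a fifth to nine tenths of the signal. The likely agent is Cu(I), which catalytically breaks down the diazonium intermediate, although this mechanism has not been directly confirmed.

Vanadium reagent makes Cu(I) from Cu(II). Cadmium systems tolerate Cu(II), but estuarine thiols and chloride apparently hold leached copper as Cu(I). Clean standards and Cu(II) spikes therefore cannot clear a cadmium instrument, and standards that bypass the inlet cannot clear either type.

1. Look for copper, brass, bronze and copper paint in or near the sample path. Include ventilated guards, for which no safe spacing is known.
2. Collect fresh site water across the tidal salinity range. Run replicate portions through the existing inlet and an all-plastic one, allowing the same standing time as in service.
3. Calculate percentage bias as 100 × (existing/plastic − 1) at each salinity. A deficit beyond replicate scatter implicates the inlet.
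4. Repeat with nitrate in artificial seawater containing 8 mg/L glutathione, which supplies the thiol that clean standards lack. Do not substitute humic acid.
5. Rebuild the inlet with a polymer filter, such as 0.45 µm polyethersulfone, and a plastic holder and guard. This is the repair that matters most, since masking additives and chloride-free reagents are unproven.
6. Replace filters regularly and confirm the interval on site. Consider mechanical cleaning or micropatterned surfaces if growth is too fast.
7. After redeployment, take bottles away from the inlet at the moment the analyser samples. Check that no salinity-dependent deficit remains.

Flag the affected record as unreliable. The loss tends to grow with salinity, so a single multiplier will not restore it.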